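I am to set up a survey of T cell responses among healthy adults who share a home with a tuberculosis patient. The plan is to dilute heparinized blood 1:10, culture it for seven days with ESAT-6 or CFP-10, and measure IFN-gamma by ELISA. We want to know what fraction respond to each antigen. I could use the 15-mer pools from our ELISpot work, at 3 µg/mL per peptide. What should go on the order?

I need recombinant ESAT-6 and CFP-10, each at 5 µg/mL. In week-long diluted blood, pools that work in overnight ELISpot give little or no IFN-gamma in most exposed adults, while the proteins give far more. With peptides, I could miss half or more of the people who would respond to protein. Results vary between labs, so I will first run both formats on a few known responders and unexposed donors, alongside an irrelevant protein made the same way. Unless the pools prove themselves at day 7, the survey gets protein.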